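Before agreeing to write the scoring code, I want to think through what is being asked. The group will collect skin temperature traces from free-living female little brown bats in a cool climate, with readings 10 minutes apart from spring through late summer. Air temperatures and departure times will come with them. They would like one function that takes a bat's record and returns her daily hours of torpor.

The standard recipe measures drops from a bat's modal or pre-departure temperature, and its weakness is assuming that value is warm. Some wild female little brown bats at cool sites read low for days or all the way to departure. Their cutoffs follow them down, and cold time gets labeled normal.

I can offer the 80th percentile of pooled readings minus 3°C, requiring two successive readings below it and omitting days with more than 60 minutes missing. Yet that also fails once warm readings shrink to about a fifth or less.

My function must therefore draw before it counts. It will show the trace, air temperature, departures and all three baselines, and I will approve only those on a plateau above roughly 32°C. Three warm baselines mean the standard recipe stands. A mixed set means using a warm one and reporting the differences. No warm baseline means checking attachment, deleting faulty readings and then trying warm spells, if there are any. Otherwise I flag the bat and recheck conclusions without her. Every output will include daily minimum skin temperature.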